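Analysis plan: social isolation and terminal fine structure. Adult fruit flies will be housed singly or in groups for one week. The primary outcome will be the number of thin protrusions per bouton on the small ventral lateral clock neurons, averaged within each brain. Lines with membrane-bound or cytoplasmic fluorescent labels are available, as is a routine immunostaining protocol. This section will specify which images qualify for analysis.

Count protrusions only in membrane-labelled brains that are dissected unfixed, mounted in saline and imaged immediately by native fluorescence. Many filopodia can be absent from images taken after fixation and detergent immunostaining, however intact the arbor appears, and cytoplasmic labels can miss them even live.

Both housing groups will share one reporter and one post-dissection delay. Counts will first be validated by blind scoring of the same terminals live, fixed and then stained, against time-matched unfixed controls in saline. Immunostained specimens will be excluded from the primary outcome.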